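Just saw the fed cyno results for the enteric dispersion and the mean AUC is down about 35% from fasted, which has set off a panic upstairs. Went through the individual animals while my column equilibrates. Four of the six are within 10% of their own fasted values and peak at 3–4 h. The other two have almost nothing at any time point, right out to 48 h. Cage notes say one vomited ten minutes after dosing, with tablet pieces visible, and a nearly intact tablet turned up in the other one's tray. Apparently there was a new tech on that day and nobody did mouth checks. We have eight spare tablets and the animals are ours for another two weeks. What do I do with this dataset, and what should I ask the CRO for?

This looks like two failed doses, with no sign of a meaningful food effect on AUC. Losing two of six doses cuts the mean by about a third, which is essentially your whole drop. Tell upstairs that the four animals that kept their tablets are within 10% of fasted.

Make those four the primary analysis, using paired fed/fasted ratios with a geometric mean and 90% confidence interval. Exclude the other two on the documented dosing failures, and show all six as a sensitivity analysis.

Ask the CRO for:

- A deviation report with the cage notes, dosing and food records, and any recovered tablet material.
- A fed redose of those two under a protocol amendment, after at least five half-lives, with the same meal and sampling. Book it now to leave room for a second try.
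- An experienced technician, a pill gun, a water flush, mouth and cheek pouch checks, and observation for an hour, with tray checks afterward.
- Confirmation of whether vomiting occurred in any other period, in case it's drug related.

At one tablet per dose, you could instead redose all six with two spare, which is better if you need a clean, single-period result for a filing. If redosing fails, the four still support an internal decision.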